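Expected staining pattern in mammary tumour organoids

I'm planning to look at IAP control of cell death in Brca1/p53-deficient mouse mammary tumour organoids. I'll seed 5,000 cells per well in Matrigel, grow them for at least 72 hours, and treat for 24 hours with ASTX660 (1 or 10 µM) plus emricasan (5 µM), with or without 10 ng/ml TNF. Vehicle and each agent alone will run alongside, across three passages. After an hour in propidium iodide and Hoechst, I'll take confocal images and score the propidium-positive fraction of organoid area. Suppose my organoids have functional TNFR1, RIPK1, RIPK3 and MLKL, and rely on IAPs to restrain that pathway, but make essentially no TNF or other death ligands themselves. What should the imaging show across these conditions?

You should see strong propidium iodide staining only in wells given ASTX660, emricasan and TNF together. Vehicle, each single agent, and ASTX660 plus emricasan without TNF should stay near background, with intact, Hoechst-stained organoids and occasional dead cells. Both ASTX660 doses should sensitize to TNF, with 10 µM killing as much or more, depending on whether 1 µM already saturates the response.

The drugs remove two brakes on necroptosis, but the pathway still needs a trigger. ASTX660 antagonizes cIAP1/2 and XIAP, removing the ubiquitination that holds RIPK1 in a survival role at TNFR1. Emricasan inhibits caspase-8, blocking apoptosis and the cleavage of RIPK1. When TNF engages its receptor, RIPK1 can then activate RIPK3 and MLKL, which ruptures the membrane and admits the dye well within 24 hours.

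Cells that die from the drug pair alone usually supply their own TNF. Yours make essentially none, so the pair should leave them primed but alive. TNF alone should be tolerated because the IAPs are still working.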